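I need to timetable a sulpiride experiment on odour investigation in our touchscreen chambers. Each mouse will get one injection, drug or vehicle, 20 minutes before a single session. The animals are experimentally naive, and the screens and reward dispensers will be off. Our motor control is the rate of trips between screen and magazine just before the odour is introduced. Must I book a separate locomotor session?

Carryover would be the standard scheduling concern, but nobody is dosed twice. What catches my eye is one action inside a test apparatus vouching for mobility generally. That can fail when the action is well trained and cued, since practice probably shields it from dopamine blockade. Experienced mice on sulpiride can collect rewards at full speed while otherwise moving less.

Such shielding requires a learned routine, however, and these mice have none. With no training, signal or reward, their trips across the chamber are already spontaneous locomotion.

I'll book one session per mouse, intermix drug and vehicle animals through the day, and compare trips per minute as planned, with no additional locomotor test.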